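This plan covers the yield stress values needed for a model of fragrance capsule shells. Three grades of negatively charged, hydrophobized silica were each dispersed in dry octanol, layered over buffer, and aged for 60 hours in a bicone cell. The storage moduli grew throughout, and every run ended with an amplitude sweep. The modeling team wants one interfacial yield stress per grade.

Yield stresses will be released only if the sweeps measured a film. Octanol absorbs water, which appears to let charged particles aggregate and fall onto an interface that repels them. The bicone registers that deposit as stiffness. Repeating with presaturated oil cannot resolve this, since the particles would meet water from the outset.

1. Hold each grade for 60 hours in dry, partly wet and saturated octanol, and in dry octanol over buffer, using the cell's material and oil depth. Follow haze and supernatant concentration.

2. Convert losses to monolayers with N ≈ ΔcH/(0.6ρd), where Δc is mass concentration lost, H oil depth, ρ particle density and d diameter.

3. Compare pendant drop tensions with particle-free blanks at several pH values. A decrease supports adsorption once impurities are excluded.

Grades combining haze, unchanged tension and no plateau will be labeled probable sedimentation and given no yield stress. Grades that adsorb will be swept again, starting with dried oil and finishing before appreciable deposition. Because the mechanism rests on indirect evidence from one system, our own settling curves will set that deadline.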